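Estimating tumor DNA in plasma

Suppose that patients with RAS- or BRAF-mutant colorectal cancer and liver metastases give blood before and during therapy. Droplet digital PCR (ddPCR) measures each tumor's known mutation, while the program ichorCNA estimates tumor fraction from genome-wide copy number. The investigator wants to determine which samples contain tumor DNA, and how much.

In this disease, some ddPCR-negative samples score above 5% by ichorCNA, probably reflecting missed tumor DNA. Yet low-burden scores plateau near 5% in some datasets, while falling lower in many others. Neither readout can therefore simply overrule the other.

Measure your floor using healthy samples outside the normalization panel and low-burden patient samples, plotting scores against positive ddPCR allele fractions. Report any plateau as unquantifiable, and never interpret zero as tumor-free. Test ddPCR negatives well above the floor for the tumor's copy number pattern or a second mutation. Without a match, report them as unresolved.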